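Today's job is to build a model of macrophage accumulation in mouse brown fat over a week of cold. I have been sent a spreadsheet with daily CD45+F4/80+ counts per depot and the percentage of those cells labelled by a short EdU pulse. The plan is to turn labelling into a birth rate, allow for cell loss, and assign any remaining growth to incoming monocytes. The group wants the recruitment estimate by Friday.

An F4/80+ gate in cold brown fat contains monocyte-derived dendritic cells alongside macrophages. Transcript data, still unconfirmed by flow, suggest dendritic cells do most of the cycling. If I credit their EdU to macrophages, I will inflate macrophage births and could badly underestimate recruitment.

I need separate counts and EdU fractions for CD64+MerTK+ macrophages and the remaining CD11c+MHCII+ dendritic cells, with eosinophils and monocytes excluded. I will request that staining and fit only the macrophage values. On Friday I can describe F4/80+ myeloid cells, but the recruitment estimate must wait.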